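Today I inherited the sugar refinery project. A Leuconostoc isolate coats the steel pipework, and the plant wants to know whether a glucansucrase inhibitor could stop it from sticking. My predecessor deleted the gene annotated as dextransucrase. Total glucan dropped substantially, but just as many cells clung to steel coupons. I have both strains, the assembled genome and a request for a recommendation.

The natural first move is to write "less glucan, same adhesion, wrong target." Yet that treats one gene as the entire family. A second glucansucrase might contribute a trace of the polymer and still be what holds cells on steel.

So I'll search the translated genome for similar proteins, whatever their annotations, and note unrelated glucan-making enzymes too. Every candidate gets its own deletion, and every deletion gets both a glucan assay and a coupon assay, from equally passaged cultures. I must not discard a strain because its glucan is normal, as that could be the very one I need. If all the single deletions still stick, I'll stack them.

With an inhibitor shown to block each purified enzyme without slowing growth, I can run a two-way ANOVA of adhesion on genotype, treatment and their interaction, followed by Tukey tests. The responsible copy's mutant should look like the inhibited parent and lose no more adhesion when treated, provided the assay could detect less.

Support for this pattern is thin and inconsistent between groups. I'll verify it here by putting the gene back before advising the plant.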